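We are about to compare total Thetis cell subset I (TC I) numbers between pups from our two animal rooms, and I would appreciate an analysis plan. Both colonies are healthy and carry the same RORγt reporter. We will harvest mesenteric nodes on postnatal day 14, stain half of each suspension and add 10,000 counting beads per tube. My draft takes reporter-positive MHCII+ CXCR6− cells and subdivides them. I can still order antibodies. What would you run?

The most important change is to take the reporter out of your definition of TC I. This subset has the lowest RORγt expression of the four, and your draft would discard close to half of it. Use NCAM1 and high MHCII to identify the cells instead.

1. Prepare an NCAM1 fluorescence-minus-one control and cells from a reporter-free pup.
2. Select live, single CD45+ cells.
3. Remove anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
4. Take the CXCR6− population to exclude lymphoid tissue inducer cells.
5. Select MHCII-high cells with no RORγt requirement. Back-gating reporter-positive TC I will help you place this boundary.
6. Draw the NCAM1+ gate against its control to leave out conventional dendritic cells. Every event inside counts as TC I.
7. Calculate each pup's total as gated events × (10,000 ÷ beads acquired) ÷ 0.5.
8. Plot the reporter within the final gate, using the reporter-free pup to define negative. Expect around 50–60% to be positive. A value near 100% suggests that an RORγt gate survives higher in the hierarchy.
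9. Report each animal's total alongside its reporter-positive and reporter-negative fractions.
10. Support the identity of the negative cells with AIRE staining or, more convincingly, by sorting and sequencing them.

Avoid simply doubling a reporter-positive count, since housing could affect RORγt expression without affecting abundance. Other markers offer no easy shortcut. RORγt-Cre fate mapping misses most reporter-negative TC I, and an RORγt antibody is unlikely to help with so little protein. PRDM16 is low or absent in these cells, CD11c is variable, and AIRE is shared with TC III.

The expected shortfall rests on one reporter at one age and site, so check it in your own animals at step 8. Revalidate the gate if you move to other ages, other organs or inflamed tissue.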